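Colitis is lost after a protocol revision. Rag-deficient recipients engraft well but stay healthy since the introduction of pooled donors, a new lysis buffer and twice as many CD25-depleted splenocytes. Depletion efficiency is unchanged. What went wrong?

My best bet is the doubled dose. With CD25-depleted splenocytes, about 20 million (3 million CD4 cells) cause colitis, while 40 million can prevent it. Given enough conventional CD4 cells, B cells support enough conversion into Tregs to protect, together with the CD25-negative Tregs that escape depletion. Good engraftment argues against the lysis buffer, and pooling should be harmless if donors match in strain and sex.

Stain recipients' mesenteric nodes for CD4 and Foxp3, and check colon histology. The threshold may vary by colony, so split one preparation between the old and new doses, with about five mice each, mixed across cages. If colitis returns at the old dose, keep that dose. If you need more T cells, deplete B cells or purify CD4 cells.

If neither group gets sick, retest the complete original protocol and check for changes in housing, antibiotics or Helicobacter status. The most dependable fallback is 400,000 to 500,000 sorted CD45RB-high, CD25-negative CD4 T cells per mouse.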